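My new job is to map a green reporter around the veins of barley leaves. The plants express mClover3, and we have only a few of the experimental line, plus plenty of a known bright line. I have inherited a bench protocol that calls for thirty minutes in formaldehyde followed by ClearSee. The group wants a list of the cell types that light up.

I could lose real positives with so little fixation. In rice blades, surviving ClearSee depends on the protein: mClover3 requires surface scraping plus three hours of fixation under cycled vacuum, whereas tdTomato, mTurquoise2 and mKOκ manage with 1.5 hours. Neither scraping nor overnight fixation rescues mNeonGreen adequately.

Barley may differ, so I will try scraping and three hours in 4% formaldehyde under cycled vacuum on the bright line. I will compare live scraped, freshly fixed and cleared pieces at identical settings and depth, and start mapping only if shallow cells keep their brightness.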